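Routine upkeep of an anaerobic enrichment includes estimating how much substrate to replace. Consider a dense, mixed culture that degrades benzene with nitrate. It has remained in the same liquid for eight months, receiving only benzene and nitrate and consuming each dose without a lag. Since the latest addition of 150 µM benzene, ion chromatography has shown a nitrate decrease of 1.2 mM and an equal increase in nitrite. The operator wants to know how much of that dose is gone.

Most people would first divide the new nitrite by the expected yield per benzene, and here they would be right. Complete oxidation releases 30 electrons, while reducing nitrate to nitrite takes two. The yield is thus 15, or nearer 10 when some benzene becomes cell material:

Benzene consumed ≈ nitrite increase ÷ (10 to 15).

An increase of 1,200 µM gives 80–120 µM consumed, leaving 30–70 µM of the dose. Use only the increase since feeding. The equal changes in the two anions indicate that little nitrite has been reduced further, as the formula requires.

This calculation can fail after heavy dilution into fresh medium containing vitamins or other organic supplements. Community members that cannot attack benzene may then multiply and produce nitrite, apparently from the supplements, while the degraders are still inactive. The present culture, however, is dense and active and has had no fresh medium for months. Any readily used supplements are long gone. The operator can accept the estimate and replace about 100 µM benzene.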